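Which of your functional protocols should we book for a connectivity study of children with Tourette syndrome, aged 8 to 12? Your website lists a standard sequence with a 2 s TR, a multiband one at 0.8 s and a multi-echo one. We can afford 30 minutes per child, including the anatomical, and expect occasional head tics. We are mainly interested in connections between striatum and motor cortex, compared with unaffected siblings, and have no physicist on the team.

Book the multi-echo sequence. It helps separate movement artifacts from BOLD signal and usually gives good striatal signal, whereas high multiband acceleration adds noise in deep structures. fMRIPrep and tedana can process it without a physicist.

- Allow 5 minutes for settling, 6 for the anatomical, 1 for field maps and 15 for three 5-minute runs, leaving 3 spare.
- Practice beforehand, ideally in a mock scanner, and pad the head comfortably.
- Don't ask children to suppress tics, since that engages the circuits you are studying.
- Censor tic-related movement, aiming to keep at least 8 to 10 minutes, and scan siblings identically.

Choose the standard sequence if you need the simplest analysis, or multiband if you must match an existing multiband dataset. Pilot two children before booking the rest.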